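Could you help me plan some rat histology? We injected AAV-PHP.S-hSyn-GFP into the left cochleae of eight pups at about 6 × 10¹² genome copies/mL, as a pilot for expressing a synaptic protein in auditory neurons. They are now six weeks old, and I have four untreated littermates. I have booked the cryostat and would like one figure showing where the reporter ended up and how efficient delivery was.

Inner hair cells form a single row spiralling around the modiolus, so a thin section along that axis meets only a few per turn. You need many, because hSyn does not guarantee neuronal restriction. In neonatally injected gerbils, this vector can label most inner hair cells. Whether rats behave similarly is something your counts must establish.

Book the vibratome instead. Fix both ears in 3.7% formaldehyde for an hour and decalcify in 0.12 M EDTA for seven days, checking that the bone has softened. Slice at 220 µm perpendicular to the modiolus, retaining a slice from each turn with the hair cell row and its ganglion.

Immunolabel GFP, calretinin for hair cells and parvalbumin for neurons. After clearing, take 30 µm stacks at 40×. A hair cell is positive when its GFP exceeds mean non-neural background by two standard deviations.

Express hair cells per 100 µm and neurons per ganglion volume. For each, plot survival (total/control density), transduction (positive/total) and yield (positive/control). Use the littermates as controls, since vector can reach the right ear.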